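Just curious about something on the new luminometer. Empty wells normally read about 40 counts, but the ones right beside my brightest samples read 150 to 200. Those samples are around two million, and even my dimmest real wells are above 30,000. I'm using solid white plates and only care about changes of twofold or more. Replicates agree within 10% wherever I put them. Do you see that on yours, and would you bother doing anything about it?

I wouldn't bother doing anything. That's ordinary optical crosstalk, common even with solid white plates, because a little light passes through the walls or over the rims.

Your brightest wells add about 110 to 160 counts to their neighbors, which is under 0.01% of their signal and only about 0.5% of your dimmest sample. Even several bright neighbors together would stay well inside your 10% replicate scatter, nowhere near a twofold change.

It would only start to matter if a future assay put wells of a couple of thousand counts or less beside the brightest ones, and leaving an empty well between them would handle that. If you subtract background, just take it from blanks away from the bright samples.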